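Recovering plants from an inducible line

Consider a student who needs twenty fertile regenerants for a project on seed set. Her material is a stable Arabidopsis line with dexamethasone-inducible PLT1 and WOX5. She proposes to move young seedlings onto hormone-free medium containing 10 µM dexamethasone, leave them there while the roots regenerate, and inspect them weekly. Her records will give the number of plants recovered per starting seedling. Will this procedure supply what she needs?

Supplying dexamethasone throughout the medium causes trouble when plants are wanted from stable tomato lines carrying these inducible genes. Tomato explants become covered in globular structures that stop short of the cotyledonary stage, for reasons that remain unsettled. The remedy in that crop is to apply the inducer locally in alginate beads.

This student, however, is working with Arabidopsis seedlings. Their roots regenerate fertile plants under continuous exposure to 10 µM dexamethasone, so her proposal is sound. The procedure is as follows.

1. Surface-sterilize the seed and germinate it on medium without hormones or inducer, so that the seedlings have roots before treatment begins.
2. Prepare hormone-free induction medium, adding dexamethasone to 10 µM once the autoclaved medium has cooled enough to handle. Pour control plates with an equal volume of solvent alone.
3. Distribute seedlings of similar age over several plates of each kind, with their roots touching the surface. Record how many go on each plate.
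4. Keep all plates under the same conditions and examine the roots weekly. The solvent plates show whether any regeneration occurs without the inducer.
5. Separate regenerants once they are large enough to handle, and grow them on until they have shoots and roots of their own. Note which seedling each came from.
6. Count rooted plants per starting seedling, move them to soil, and let them flower and set seed. Use the yield to judge whether another sowing is needed to reach twenty.

A pulse of five to seven days also works in Arabidopsis, and she may use it if it suits her schedule, but it adds a transfer that she does not need. Preparing beads would likewise add labor to solve a problem her material does not have. She should pour the dexamethasone plates and proceed as proposed.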